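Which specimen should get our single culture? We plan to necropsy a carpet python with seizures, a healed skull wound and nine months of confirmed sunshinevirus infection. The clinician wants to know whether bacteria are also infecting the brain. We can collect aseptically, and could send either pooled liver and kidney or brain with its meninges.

Best answer: Culturing the damaged organ late in a disease can disappoint, because lesions don't promise that the original agent is recoverable there. Sunshinevirus is an example. Brain from long-infected pythons fails to yield it, perhaps because the injury is partly immune-mediated, so virus isolation calls for a filtered high-load swab plus liver and kidney.

That only misleads someone who reads the culture as evidence about the virus. This brain may well contain no culturable sunshinevirus, but your clinician is asking about bacteria, and that answer is the same either way. Growth from liver and kidney couldn't place bacteria in the head. Send the brain and meninges for routine bacteriology.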